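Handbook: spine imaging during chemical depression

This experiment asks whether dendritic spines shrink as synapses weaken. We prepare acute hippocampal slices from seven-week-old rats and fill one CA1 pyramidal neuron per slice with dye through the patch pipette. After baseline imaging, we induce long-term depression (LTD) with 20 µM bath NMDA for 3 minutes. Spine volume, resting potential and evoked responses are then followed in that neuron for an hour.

One neuron must stay healthy throughout, inside tissue that releases NMDA slowly. With washout alone, some cells can depolarize permanently, probably because leftover agonist keeps activating receptors freed from magnesium block.

1. Use carbogenated artificial cerebrospinal fluid (ACSF) with 1.3 mM Mg²⁺ and 1 mM ascorbate, which reportedly support cell health.
2. Prime a third line with 100 µM APV in ACSF. Match its delay to the NMDA line, because early antagonist can block induction.
3. Follow NMDA immediately with 5 minutes of APV, then ACSF. This is the essential step, since it stops receptor activation while still permitting LTD.
4. Give time-matched controls APV alone, because long recordings drift.
5. Confirm that resting potential returns near baseline, and log every failure. Silently dropping those cells could restrict your spine measurements to resistant neurons.

These settings come from mouse slices, where neither the failure rate nor each ingredient's benefit has been measured. Pilot them in rats, checking both recovery and depression. If cells remain depolarized, check when APV reaches the chamber.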